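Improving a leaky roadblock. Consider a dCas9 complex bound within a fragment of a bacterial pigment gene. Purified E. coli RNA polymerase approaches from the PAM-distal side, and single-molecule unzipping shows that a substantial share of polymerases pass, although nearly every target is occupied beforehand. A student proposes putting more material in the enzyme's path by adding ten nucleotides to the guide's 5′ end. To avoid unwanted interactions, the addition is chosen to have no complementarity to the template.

The lack of complementarity is the flaw in this design. Polymerase approaching from this direction closes the DNA bubble and strips the guide away from its 5′ end. A dangling tail probably gives that separation an easier start, so the addition should make the block leakier, even at full occupancy.

An extension helps when it pairs with the displaced DNA strand and bridges the bubble. Add an inverted repeat of six or seven nucleotides designed to do this. In round terms, expect read-through to fall from somewhat under half to about a tenth.

Test three guides together: unmodified, bridging and noncomplementary. Hold chase time and GreB constant, because GreB itself promotes passage. Correct for initially empty targets and for spontaneous protein loss, measuring dCas9 loss separately for each guide. Confirm bridging by checking that the PAM-distal force dip disappears from most unzipping traces.

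The weakening by unpaired tails rests on limited in vitro evidence, and its mechanism is inferred. Measure it for the tail in hand, and do not assume that it carries over to cells or dCas12a.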